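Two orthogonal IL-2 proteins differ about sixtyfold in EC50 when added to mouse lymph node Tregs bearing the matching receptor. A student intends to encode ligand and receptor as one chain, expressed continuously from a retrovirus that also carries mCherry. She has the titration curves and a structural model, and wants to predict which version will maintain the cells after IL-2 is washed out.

The single chain exposes each receptor to ligand from synthesis onward. Roughly, signal equals available receptor, R, times the engaged fraction, f. Tethering can push f toward one for both ligands, leaving signal proportional to R. If tight binding hastens receptor loss, an untested possibility, the potent fusion can approach the starved baseline while the weak one works.

Because EC50 does not measure R, she should build both with several linkers. She should then select by the mCherry-positive fraction five days after washout divided by that after one day, confirming survival and division.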